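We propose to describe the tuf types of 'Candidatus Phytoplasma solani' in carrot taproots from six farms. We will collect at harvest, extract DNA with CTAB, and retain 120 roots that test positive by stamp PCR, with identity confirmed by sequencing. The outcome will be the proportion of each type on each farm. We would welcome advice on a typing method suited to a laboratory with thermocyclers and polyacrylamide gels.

Reviewers usually ask whether another phytoplasma might be responsible, but your stamp sequences will establish that this one is present.

My concern is that samples enter the study through one assay and must be classified by another. Passing the first is no guarantee of passing the second, and proportions then describe only the samples that cooperate. They are distorted further if the classifying test gives two categories the same appearance.

Both problems arise in beet. The standard nested tuf PCR can miss nearly half of stamp-positive taproots, for unknown reasons, and the customary HpaII digest leaves tuf-d counted as tuf-b. Whether carrots suffer similar losses is only a suspicion, but you could end up with few typed roots per farm and too much apparent tuf-b.

Please add a pilot of about twenty positives spread across the farms. Amplify with Tuf1f/Tuf1r followed by fTufAy/rTufAy, and count clear bands near 940 bp. For each weak or absent band, return to the original extract and run fusAF1/tufBR1, then semi-nested fusAF2/tufBR1. This recovers most failures in beet, and the pilot should show whether it helps in carrot. Budget for both systems now. Digest all products in separate reactions with HpaII at 37°C and TaiI at 65°C, and read them on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references amplified with matching primers.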